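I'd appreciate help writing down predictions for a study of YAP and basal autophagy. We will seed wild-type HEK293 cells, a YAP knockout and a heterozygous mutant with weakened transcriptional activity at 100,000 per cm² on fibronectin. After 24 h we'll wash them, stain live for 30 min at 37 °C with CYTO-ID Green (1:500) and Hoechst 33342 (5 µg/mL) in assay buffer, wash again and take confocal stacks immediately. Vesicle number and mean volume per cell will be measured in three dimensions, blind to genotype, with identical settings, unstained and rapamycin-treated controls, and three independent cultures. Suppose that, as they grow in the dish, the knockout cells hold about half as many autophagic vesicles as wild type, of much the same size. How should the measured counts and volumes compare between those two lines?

The measured ratio will follow the true one provided that staining detects a similar fraction of vesicles in each line and adds few of its own.

CYTO-ID is a cationic amphiphilic dye, so it could label some lysosomes or perturb the compartments it enters. Unstained cells would not reveal this, and rapamycin shows responsiveness rather than specificity. However, 30 minutes at 1:500 is an ordinary exposure, lysosomal staining is normally weak, and immediate imaging leaves little time for swelling. For illustration, true counts of 20 and 10 with three spurious objects each would give a ratio of 0.57. Even raising it to 0.75 would take a background as large as the whole wild-type count, which is unlikely with sensible thresholding.

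Staining in nutrient-poor buffer could also begin to induce autophagy, since autophagosomes can form within tens of minutes. The exposure is short and shared, though, and starvation-driven accumulation generally builds over an hour or more. Proportional induction would preserve the ratio, while equal additions would narrow it somewhat. Erasing the difference would require the knockout to respond much more strongly than wild type, which nothing here suggests. Including 5% serum in the buffer is a reasonable way to reduce the stress.

Finally, many vesicles are near the confocal resolution limit, so blur will inflate their volumes and may merge close neighbours. Vesicles of similar size and brightness are inflated alike, and basal puncta are usually sparse enough that merging should be minor.

The knockout should therefore show about half as many vesicles per cell as wild type, with much the same mean vesicle volume and hence about half the total vesicle volume per cell. Background may move the count ratio slightly towards one, and the volumes are best reported as apparent sizes.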